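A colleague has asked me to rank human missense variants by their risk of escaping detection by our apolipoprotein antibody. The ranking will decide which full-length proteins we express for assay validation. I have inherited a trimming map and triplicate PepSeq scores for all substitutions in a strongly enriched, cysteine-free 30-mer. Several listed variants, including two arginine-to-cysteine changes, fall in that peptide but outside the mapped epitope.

Sorting by lost signal could waste our expression slots. Those two cysteine variants will probably score low because adding a solitary cysteine tends to weaken PepSeq enrichment regardless of location. I should not count on dimer formation to lift them, or take their decline as evidence of a contact.

First I will collect every flanking cysteine substitution and calculate the median of its Z relative to wild type. This tells me whether the tendency, so far supported by few antibodies, applies to ours. If my two candidates resemble that group, their scores give no site-specific reason for alarm. I will judge the other flanking candidates against the non-cysteine spread, since context can produce large rises or falls without favouring any residue.

Top priority goes to damaging variants inside the trimmed epitope, at positions where at least 12 of the 19 replacements average below Z = 5. Flanking losses go lower, labelled as uncertain. I will still include one flanking cysteine protein in validation, because these peptide scores cannot establish what happens in the folded molecule.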